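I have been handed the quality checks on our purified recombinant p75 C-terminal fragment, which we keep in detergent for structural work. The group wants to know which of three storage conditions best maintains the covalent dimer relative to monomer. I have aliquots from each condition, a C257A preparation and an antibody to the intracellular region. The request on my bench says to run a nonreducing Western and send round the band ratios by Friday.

A p75 fragment lane with no reductant can show far less monomer than the tube contains, with material smeared higher up, probably as aggregates. If I follow the request literally, the aliquot that smears most could look the richest in dimer.

The Cys257 bond lies in the transmembrane segment and withstands mild reduction, so I will make my SDS buffer with 1% β-mercaptoethanol. Our regular 5% mix could split the dimer. Equimolar DTT is out too, because just 20 mM can reduce the purified form.

I only have one lab's word for 1%, and my detergent preparation may behave differently. First I will divide one aliquot among 0%, 1% and 5%, skipping wells between them. I am looking for the smear to fade and the 25–30 kDa band to sharpen while the 50 kDa band stays. If I lose dimer, I will back off, and if haze lingers, I will add a little more. Fully reduced protein and C257A should both lack the dimer.

Every storage sample then gets identical heating and time in buffer. I will circulate a relative ranking, with the reductant percentage written beside it.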